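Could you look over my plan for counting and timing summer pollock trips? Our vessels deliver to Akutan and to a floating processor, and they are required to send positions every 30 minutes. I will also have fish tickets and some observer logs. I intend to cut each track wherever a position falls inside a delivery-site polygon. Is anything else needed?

Your tracks consist only of the reports that get through, so a delivery can pass unrecorded. Expect up to roughly one trip in eight to lack an in-port position at an end, with transmission gaps the likeliest main reason. Each delivery your polygons miss will fuse two trips.

Give Akutan and the processor separate zones, following any processor moves. Use 10 nautical miles if boats approach only to deliver, and less near fishing or traffic.

Most importantly, infer unrecorded visits by combining distance from the site, speed and elapsed time between reports. Tune the thresholds separately for each site.

Fill missing destinations from fish tickets after checking their dates. If a ticket would require a 12-knot boat to exceed 14 knots, choose the port nearest its last position before the silence.

Carry each trip to the dock, extrapolating linearly in small zones and adding mean transit times from unbroken tracks, by site and direction, in large ones.

This generally agrees with observer durations at fleet level. Use it, and inspect silences over four hours and trips under 12 hours individually.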